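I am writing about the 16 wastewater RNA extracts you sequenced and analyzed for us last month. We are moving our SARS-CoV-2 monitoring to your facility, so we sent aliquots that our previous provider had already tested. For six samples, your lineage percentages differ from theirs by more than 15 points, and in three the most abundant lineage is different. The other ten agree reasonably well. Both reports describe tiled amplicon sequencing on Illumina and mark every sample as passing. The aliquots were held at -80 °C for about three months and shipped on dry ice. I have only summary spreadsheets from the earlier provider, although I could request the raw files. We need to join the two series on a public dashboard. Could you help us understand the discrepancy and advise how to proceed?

The likeliest explanation is a difference in analysis, followed by sampling noise in extracts with little virus. Please request the raw files, because running both datasets through one pipeline is the quickest way to separate these. A pass on both reports does not guarantee comparable percentages.

I suggest proceeding in this order:

1. Compare the spreadsheets after grouping sublineages under common parents. Software and lineage definitions can label the same virus differently, which could explain the three changes in leading lineage, as could near ties.

2. Request FASTQ files for these 16 samples and, ideally, the whole historical series. Ask also for Ct values, the primer scheme and version, and the software and database versions.

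3. Let us reanalyze both sets with identical settings, trimming each for its own primers. If the differences disappear, the cause was computational, and reprocessing the history should resolve it.

4. If differences remain, we should compare viral load and coverage. If the six are the weakest samples, particularly above about Ct 32, each laboratory probably sampled a different handful of genomes. A consistent bias against one lineage would instead suggest primer mismatches, calling for updated primers or masking the affected amplicons in both datasets.

5. For anything unresolved, we should requantify the six and resequence them in duplicate, alongside two or three that agreed, if RNA remains. Disagreement between our own duplicates would confirm sampling noise. Your storage and shipping were appropriate, so degradation is unlikely unless the Cts have risen clearly.

For the dashboard, I would show the reprocessed series in broad lineage groups, mark the date of the provider change and flag low-concentration samples. Please avoid a correction factor, as these differences are unlikely to be constant. If the raw files prove unavailable, use common parent groups with a visible break and a short methods note. Splitting fresh samples between both laboratories for four to six weeks, if still possible, would show how comparable the two series are.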